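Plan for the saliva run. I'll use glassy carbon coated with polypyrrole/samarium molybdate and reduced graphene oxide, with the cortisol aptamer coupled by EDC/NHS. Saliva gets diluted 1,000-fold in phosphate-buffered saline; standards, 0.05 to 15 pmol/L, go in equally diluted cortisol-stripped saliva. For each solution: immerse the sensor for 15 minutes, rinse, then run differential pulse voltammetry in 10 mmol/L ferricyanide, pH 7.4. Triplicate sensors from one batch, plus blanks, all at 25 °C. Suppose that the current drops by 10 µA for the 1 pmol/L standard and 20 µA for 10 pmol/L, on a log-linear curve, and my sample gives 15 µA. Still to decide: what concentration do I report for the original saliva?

Let's start with the curve. A 15 µA drop is halfway between 10 and 20 µA, so on a logarithmic axis we are halfway between 1 and 10 pmol/L. That gives 3.16 pmol/L in the diluted sample.

Now imagine that our answer proves wrong despite good blanks and agreeing sensors. Could capture have been unfinished at 15 minutes? It could, but standards and sample get the same time, temperature, matrix and rinse, so incomplete capture is already built into the calibration. Even if uptake were still proportional to time, a 30-second slip would mean only about 3% error. We don't need equilibrium.

What else could the controls miss? Stripping removes other steroids along with cortisol, so the sample contains cortisone that the standards lack, typically at a few times the cortisol concentration. Dilution preserves that ratio. As a rough guide, a fourfold excess with 5% cross-reactivity would inflate the result by 20%, while doubling it would take about 25% cross-reactivity. This is the most credible blind spot, but it depends on the aptamer, and nothing here indicates poor selectivity. A cortisone spike would size it if that hasn't already been established.

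Could fouling by saliva proteins imitate binding by blocking ferricyanide? After 1,000-fold dilution there is little protein, and the standards carry a similar background. The leftover difference would need to be about 3 µA to shift us twofold, which seems unlikely with matched matrix and rinsing.

So we multiply by 1,000 and report about 3.2 nmol/L cortisol in the original saliva, equivalent to about 1.1 ng/mL. This takes the 15 µA as the drop from baseline and the standard values as final concentrations in the diluted matrix. Two significant figures are enough, because 1 µA on this curve corresponds to about 25% in concentration.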